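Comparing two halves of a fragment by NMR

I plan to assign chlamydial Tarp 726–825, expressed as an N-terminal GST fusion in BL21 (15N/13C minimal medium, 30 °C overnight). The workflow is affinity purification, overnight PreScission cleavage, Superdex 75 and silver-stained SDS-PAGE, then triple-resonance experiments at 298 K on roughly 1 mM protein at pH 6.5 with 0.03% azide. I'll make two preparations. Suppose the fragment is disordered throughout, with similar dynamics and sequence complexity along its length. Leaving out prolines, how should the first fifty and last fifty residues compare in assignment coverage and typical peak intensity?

With GST at the N-terminus, chains that ended early or were clipped from the C-terminal side would still bind the affinity resin, and disordered proteins are easy targets for proteases. If such products made up much of the sample, the last fifty residues would give weak or missing peaks simply because fewer molecules contained them.

For that to distort the comparison, however, a large share of shortened protein would have to pass unnoticed through both preparations. The fragment is only roughly 11 kDa, so losing a few dozen residues would be a large fractional change. Superdex 75 would help separate such products, and the silver-stained gel would reveal them well below the level needed to halve peak intensities. A few percent of clipped material would barely affect the spectra, and azide limits microbial degradation during acquisition. Nothing described suggests substantial truncation.

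The two halves should therefore have similar, high assignment coverage and similar typical peak intensities. Every full-length molecule contributes both halves equally, and similar dynamics mean similar linewidths and transfer efficiencies. At about 1 mM, pH 6.5 and 298 K, sensitivity should be good and amide exchange manageable, so I would expect roughly 90% or more of the non-proline residues to be assignable in each half. Peaks will be sharp and crowded between about 7.7 and 8.7 ppm, with occasional gaps from overlap and somewhat stronger signals from the last few mobile residues, but neither half should be systematically weaker.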